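"The noise is the same with the lights off, so the lighting is innocent." In deuterium magnetic resonance imaging, that can be wrong. Dark lamps can still interfere, probably because their power supplies remain live, and only isolating the breaker reveals their contribution. Whenever "off" is incomplete, a real influence can seem irrelevant.

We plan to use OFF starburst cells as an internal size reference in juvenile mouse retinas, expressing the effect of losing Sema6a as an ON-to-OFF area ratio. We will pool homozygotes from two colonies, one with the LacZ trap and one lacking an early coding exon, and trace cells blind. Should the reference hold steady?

Two ways of disabling something are being equated, although a partial shutdown can hide a dependence that removal exposes.

| Scanner | Retina |
|---|---|
| Wall switch | Trap |
| Breaker | Deletion |
| Unchanged noise | Normal OFF arbors |

Expect normal OFF arbors with the trap, probably because some function survives, but nearly half their area gone with the deletion. The ratio would then understate the damage.

Both cell types need Sema6a, so drop the ratio and keep the alleles separate. Judge necessity from the germline deletion, verified by western blot, against wild-type littermates. Recheck any antibody claim that OFF cells lack the protein by imaging whole cells carrying a tagged allele across development.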